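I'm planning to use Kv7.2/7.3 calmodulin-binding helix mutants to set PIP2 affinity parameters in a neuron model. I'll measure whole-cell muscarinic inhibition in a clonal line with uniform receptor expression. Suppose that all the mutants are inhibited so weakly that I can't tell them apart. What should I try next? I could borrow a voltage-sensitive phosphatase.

Best answer: Uneven receptor levels would be the usual suspect, but your line excludes that. Notice instead that your fallback is another way of making the same perturbation. Related measurements inherit each other's biases. When phage genomes are sequenced, read edges and a coverage step can mark the same incorrect endpoint, because their shared library misses terminal sequence for unknown reasons.

Your equivalent of that library is the depletion response. Some helix mutants hold their current against receptor and phosphatase despite an apparently increased need for PIP2, possibly because it arrives and leaves slowly. Your model would then have affinity shifted the wrong way.

Next, express every construct with and without PIP5K to increase PIP2, keeping channel DNA and subunit ratios unchanged. Compare absolute densities at +40 mV and verify surface expression. Low basal current with a large, complete rescue supports lower apparent affinity. Set partial rescues aside, and leave unresolved pairs tied. Borrow the phosphatase to measure decay and recovery, but enter those as separate kinetic constraints, because even their ratio can wrongly imply tighter binding.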